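A poor yield when linking a reactive sugar to phosphate looks like a failure of the coupling reagent. My reading says that the solvent, pyridine, can be consuming the sugar. The general point is that a modest chemical tendency becomes important when its owner is everywhere in the flask.

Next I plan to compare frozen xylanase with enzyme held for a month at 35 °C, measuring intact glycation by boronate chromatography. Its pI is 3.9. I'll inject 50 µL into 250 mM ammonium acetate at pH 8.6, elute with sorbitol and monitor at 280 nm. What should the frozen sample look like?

What is everywhere in my experiment, and so able to act through weak effects? The ammonium acetate is my pyridine, and unwanted adsorption my side reaction. At this strength it retains unglycated xylanase, possibly because protein and column no longer repel each other enough. I should expect a sizeable bound peak even from frozen material, and could mistake it for existing damage.

The chemists replace their solvent, but I only need less salt. I'll work down towards 100 mM, without magnesium, watching the frozen sample's peak and stopping before repeats scatter. Only a few percent should then bind, with most glycated protein still captured. Complete elution should take about 400 mM sorbitol, which I'll test by going higher.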